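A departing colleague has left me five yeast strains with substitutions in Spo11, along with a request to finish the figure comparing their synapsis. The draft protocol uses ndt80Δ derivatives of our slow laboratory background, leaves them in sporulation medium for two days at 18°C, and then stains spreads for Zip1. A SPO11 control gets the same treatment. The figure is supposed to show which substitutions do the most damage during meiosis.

A quick figure from this protocol could label a crippling substitution as mild. Two cold days in arrest can give most nuclei some synaptonemal complex in a mutant that ordinarily makes almost none, probably because breaks keep accumulating. Another mutant may gain nothing, so equal treatment doesn't protect the comparison. Nor does the control, whose recombination changes little during arrest.

I therefore need isogenic, homozygous diploids with functional NDT80, all kept at 18°C. I'll sample each around 30 hours to locate its peak of Red1 staining and synapsis, then harvest there. On spreads stained for both proteins, I'll pick 100 or more nuclei by Red1 before looking at Zip1.

A lone line could be a polycomplex, so partial synapsis requires at least two, and full synapsis requires lines throughout. The figure will show (partial + full) / Red1-positive nuclei beside full / (partial + full). I'll confirm the order in earlier and later samples. The inherited strains can separately show which mutants synapse when given longer.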